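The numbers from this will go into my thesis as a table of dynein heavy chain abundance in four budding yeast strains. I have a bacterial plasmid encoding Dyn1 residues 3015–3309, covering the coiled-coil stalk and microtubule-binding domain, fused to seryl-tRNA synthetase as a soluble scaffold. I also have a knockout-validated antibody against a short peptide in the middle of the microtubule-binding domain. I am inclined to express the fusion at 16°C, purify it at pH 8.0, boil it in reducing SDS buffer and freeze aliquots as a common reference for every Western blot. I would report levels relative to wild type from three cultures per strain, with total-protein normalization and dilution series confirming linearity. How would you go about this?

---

A stalk fused to seryl-tRNA synthetase can settle into different coiled-coil registers, which changes its microtubule affinity, and an isolated fragment may fold imperfectly. That would matter in a binding experiment, but you are boiling it in reducing SDS and detecting a short peptide. The epitope lies well inside your fragment, away from the fusion junctions, and should be exposed just as it is in denatured Dyn1. Expression at 16°C and purification at pH 8.0 only need to deliver some intact protein, and at nanograms per lane, even a poor yield is plenty.

The size difference deserves more thought. Your fusion should be roughly 80 kDa, whereas the heavy chain is about 470 kDa and leaves the gel much less readily. Equal signals therefore need not mean equal numbers of molecules, which would undermine an absolute measurement. Your table, though, compares full-length Dyn1 with full-length Dyn1. When you divide a strain's signal by wild type on the same blot, the shared transfer efficiency cancels, as does the reference signal. Four strains with three cultures each take twelve lanes, so the whole comparison can fit on a fifteen-well gel with the reference and a ladder.

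Dyn1 is also scarce in yeast, so you may need heavy loads, where background bands and saturation of the total-protein stain could distort ratios. The knockout validation establishes which band is yours, and your dilution series will show whether the measurements remain proportional to loading.

As for storage, the reference has no activity to lose, boiling in SDS largely disables contaminating proteases, and aliquots avoid repeated thawing. Even a slow decline in its signal would leave your ratios to wild type unchanged.

I would do it just as you propose, and I am confident the fusion is suitable for this role. Express it, purify it, freeze the denatured aliquots, and report each strain relative to wild type with the variation among its three cultures.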